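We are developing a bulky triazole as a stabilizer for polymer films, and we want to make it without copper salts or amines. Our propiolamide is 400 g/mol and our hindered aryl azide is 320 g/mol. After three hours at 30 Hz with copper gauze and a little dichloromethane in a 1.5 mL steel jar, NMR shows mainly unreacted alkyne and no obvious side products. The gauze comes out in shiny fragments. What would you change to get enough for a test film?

Most people would first add more gauze. Yet a large excess of metal can still deliver little active Cu(I). I would add one equivalent of sodium ascorbate and allow 6–8 h. A reductant sounds pointless when copper must be oxidized to become active, but with bulky partners it can roughly triple the early yield, and the extra hours may double that or better. It may free Cu(I) from the oxide layer and preserve it, although this has not been established.

1. Establish that your azide is stable enough to heat and impact for milling. Remove any leftover sodium azide, since both copper and dichloromethane form explosive compounds with it.
2. Wash the gauze in 1 M HCl, then water, then acetone. Once it is dry, snip it into 5 mm squares.
3. Charge your jar with five 3 mm balls, 10 mg of alkyne (0.025 mmol), 12 mg of azide (1.5 equivalents), 5.0 mg of sodium ascorbate and 80 mg of gauze.
4. Add 25 µL of dichloromethane, which is about 0.23 µL per milligram of reagents and gauze. Set up a matching jar without ascorbate.
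5. Run both at 30 Hz and determine conversion at 3, 6 and 8 h by NMR with an internal standard. Stop only when it flattens. Etching of the gauze is encouraging, whereas fragmentation alone says little about activation.
6. Recover the mixture in dichloromethane, wash it with 1 M HCl, water and brine, and purify it by chromatography.

These conditions rest on sparse milligram-scale evidence, and the copper loading is not optimized, so keep the control. If the film needs more material, increase the batch gradually in a larger, shielded jar and repeat the time course. Should you later want to omit the dichloromethane, test that separately.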